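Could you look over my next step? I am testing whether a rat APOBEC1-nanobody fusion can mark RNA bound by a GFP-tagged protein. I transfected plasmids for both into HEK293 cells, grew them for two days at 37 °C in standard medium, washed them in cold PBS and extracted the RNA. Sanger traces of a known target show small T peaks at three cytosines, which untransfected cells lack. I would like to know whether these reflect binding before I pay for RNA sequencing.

Purified rat APOBEC1-nanobody can be strongly inhibited by salt and cooling, losing its Sanger signal at 75 mM NaCl or 25 °C. That matters when the protein is added to RNA or fixed samples, where editing should run overnight at 37 °C in about 20 mM NaCl.

Your fusion, however, was expressed in living cells. APOBEC1 fusions work there, and your edits accumulated before the cold PBS wash. Keep your medium and harvest as they are, and proceed normally.

1. Repeat the transfection in triplicate, including cells with the fusion and free GFP to measure untargeted editing.
2. Confirm similar fusion expression in both groups, and treat the RNA with DNase.
3. Calculate T/(C+T) from sense-strand peaks, treating values below roughly 5–10% as unresolved.
4. Move on to RNA sequencing if the tagged protein consistently raises editing above the free GFP control.

Reports on the purified enzyme's limits are mixed, so check them with a salt series if you ever switch to that format. They give no reason to alter this experiment.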